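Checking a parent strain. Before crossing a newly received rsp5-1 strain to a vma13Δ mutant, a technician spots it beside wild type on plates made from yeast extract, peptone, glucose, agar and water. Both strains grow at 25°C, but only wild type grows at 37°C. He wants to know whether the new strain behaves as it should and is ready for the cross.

Temperature sensitivity can be masked on YEPD buffered to pH 5, the usual medium for V-ATPase mutants. There, rsp5-1 and glc7-12 single mutants grow at 37°C, while their double mutants with a vma deletion grow very poorly. The technician's plates contain no added buffer, so the ordinary reading applies. Growth at 25°C shows that the cells were viable, and wild-type growth at 37°C shows that the warm plate supports yeast. He should record the strain as temperature sensitive and proceed with the cross at 25°C.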